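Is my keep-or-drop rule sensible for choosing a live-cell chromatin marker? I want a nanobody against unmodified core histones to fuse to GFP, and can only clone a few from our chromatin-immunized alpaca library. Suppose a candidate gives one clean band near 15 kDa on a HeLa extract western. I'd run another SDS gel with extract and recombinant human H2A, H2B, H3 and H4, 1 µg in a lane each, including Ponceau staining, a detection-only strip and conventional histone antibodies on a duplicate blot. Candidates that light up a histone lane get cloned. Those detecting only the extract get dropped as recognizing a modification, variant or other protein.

The alpaca saw chromatin, where histones are folded around one another, so many of its nanobodies may recognize surfaces made by two chains. SDS destroys those surfaces, and my first thought is that a clean extract band already shows that this candidate binds a linear epitope. But the gel and membrane do more than unfold and display proteins. H2A and H2B run very close together, with H3 nearby, and they land at high local concentration on the same patch of membrane. As SDS washes away during transfer and blocking, neighbouring chains can partly refold and may pair up again.

One band near 15 kDa could therefore be an H2A–H2B epitope rebuilt on the blot. Putting each recombinant histone in its own lane removes the partner. Such a nanobody would detect only the extract and be dropped as modification-specific, although it binds unmodified core histones and might be an excellent live-cell marker.

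The planned controls deal with other failures. Ponceau shows whether these small, basic proteins transferred and stayed on the membrane, conventional antibodies confirm their identity, and the detection-only strip exposes binding by the detection reagents. A microgram is ample, so insufficient antigen is unlikely. That much basic protein could attract nonspecific binding, but a clean extract blot argues against a generally sticky candidate. All these controls would look perfect while a dimer binder was being discarded.

Positive lanes remain a reasonable basis for cloning. Folding in the reducing cytoplasm and access to the epitope in nucleosomes are uncertain, but the GFP fusion itself tests those most directly.

I would keep the positive half of the rule and add mixed lanes to the same gel, using the proteins already in hand: H2A with H2B, and all four together. Clone candidates that detect either a single histone or a mixture, favouring mixture-only binders because they probably recognize an assembled surface. Drop those that still detect only extract, recording them as unresolved, since a negative blot doesn't establish what they bind.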